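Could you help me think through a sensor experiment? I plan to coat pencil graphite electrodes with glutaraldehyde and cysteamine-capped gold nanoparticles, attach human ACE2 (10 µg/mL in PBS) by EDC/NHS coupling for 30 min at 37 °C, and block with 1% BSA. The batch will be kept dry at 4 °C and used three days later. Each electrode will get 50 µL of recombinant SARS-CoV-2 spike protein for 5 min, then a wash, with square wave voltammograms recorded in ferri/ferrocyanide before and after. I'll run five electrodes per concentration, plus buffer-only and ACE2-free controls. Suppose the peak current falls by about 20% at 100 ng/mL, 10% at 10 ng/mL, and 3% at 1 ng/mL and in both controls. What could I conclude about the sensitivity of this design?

The 3% fall in both controls is your background, so 1 ng/mL gives no detectable response. The net falls of about 7 and 17 percentage points at 10 and 100 ng/mL suggest concentration-dependent binding to ACE2, provided they exceed the scatter among your five electrodes.

Whether that reflects the design's sensitivity depends on how much ACE2 survives three days of dry storage. Refrigeration slows degradation, but does not prevent the unfolding that drying can cause. ACE2 is a large protein that must be folded to bind spike, and here it is a thin surface layer with no protective sugar. BSA may help somewhat, but substantial loss is plausible. That would shrink the specific signal and could push a real response at 1 ng/mL into the background. Neither control would reveal it, because neither depends on active receptor.

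To measure the loss, run the same concentrations on freshly made electrodes, electrodes kept for three days in PBS at 4 °C, and your dry batch. Stagger their preparation so that you test them together with the same spike dilutions.

For now, you could conclude that the dry-stored electrodes detect about 10 ng/mL in buffer, but not 1 ng/mL. That may well understate the design's sensitivity, which you can only establish with the fresh comparison.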